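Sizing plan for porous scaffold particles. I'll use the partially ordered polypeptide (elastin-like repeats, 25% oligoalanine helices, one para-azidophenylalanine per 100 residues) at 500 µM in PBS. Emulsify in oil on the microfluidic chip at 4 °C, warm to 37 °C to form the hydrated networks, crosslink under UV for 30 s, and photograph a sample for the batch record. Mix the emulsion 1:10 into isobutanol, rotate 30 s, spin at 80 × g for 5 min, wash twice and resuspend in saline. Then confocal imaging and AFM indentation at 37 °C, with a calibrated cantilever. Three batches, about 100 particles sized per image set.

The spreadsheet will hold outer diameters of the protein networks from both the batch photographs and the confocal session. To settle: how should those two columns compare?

I'll start with what is in each particle when it is photographed. Assuming a chain of roughly 40 to 60 kDa, 500 µM is about 20 to 30 mg/mL, so protein occupies only around 2% of the droplet. The network is mostly water-filled space and has plenty of room to collapse.

The isobutanol step is meant to remove oil, but I wonder what it does to that water. Isobutanol dissolves roughly 15% water by weight, so ten volumes can absorb more than one volume of water. The emulsion supplies less than one, since much of it is oil. There is therefore enough solvent to dissolve the entire aqueous phase. Water diffuses over tens of micrometres in seconds, and the particles get 30 seconds of mixing plus a five-minute spin. I expect substantial dehydration, with salt concentrating and pores closing as the protein strands are pushed together.

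Would crosslinking let them spring back in saline? It should keep them intact and allow some reswelling. But one photoreactive residue per hundred, with only some forming bridges between chains, makes a soft network. At 37 °C the polypeptide is also above its transition temperature, so it favours contact with itself. New contacts between elastin-like segments and between alanine helices should tend to persist, making full recovery unlikely. Differences in edge definition between photographs and confocal sections should be only around a micrometre, provided I measure at the equator.

I expect the confocal diameters to be systematically smaller than the batch-photograph diameters in all three batches, roughly by tens of percent, though the exact factor needs measuring. Even a 20% fall in diameter halves the volume. I would label the columns as in-droplet and post-extraction sizes, report their ratio per batch, and pair the AFM results with the second, since they describe the compacted material. If the original size matters, I would compare recovery using buffer-saturated isobutanol or an aqueous surfactant wash.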